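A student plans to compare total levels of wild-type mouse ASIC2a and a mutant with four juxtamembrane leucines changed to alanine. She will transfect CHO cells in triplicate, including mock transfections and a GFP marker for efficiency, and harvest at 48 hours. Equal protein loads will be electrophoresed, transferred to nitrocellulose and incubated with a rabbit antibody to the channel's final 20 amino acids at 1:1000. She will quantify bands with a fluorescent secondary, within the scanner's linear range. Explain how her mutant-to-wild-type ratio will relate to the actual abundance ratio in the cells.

Let's draw the subunit with its two membrane-spanning helices, a large extracellular loop and short cytoplasmic ends. We mark the four leucines beside the membrane and the antibody's target at the far end of the C-terminal tail. Our first question is whether the mutation changes detection, because a weaker epitope would look like less protein. The tail is roughly 45 to 50 residues long, so juxtamembrane substitutions lie upstream of the final 20. Both proteins carry the same target sequence, and denaturation removes any plausible effect of folding on access to it. Four substitutions in about 500 residues should not appreciably change transfer either.

Next we ask whether the antibody might recognize something else. A contaminating band would have to run with ASIC2a and supply a substantial part of the signal, in which case it would pull the ratio towards one. For example, background equal to a tenth of the wild-type signal would turn a true 0.50 into about 0.55. CHO cells have essentially no endogenous ASIC2, the transfected channel should be abundant, and her mock lanes will show any such band directly. We have little reason to expect a meaningful error there.

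We might also see a changed band pattern if the mutation alters trafficking and therefore glycosylation. That redistributes the protein among bands without removing the epitope, so she should sum the specific ASIC2a bands. Channel held inside the cell still counts in a total lysate.

With equal loading, comparable GFP efficiency and fluorescence in the linear range, we expect her background-subtracted mutant-to-wild-type ratio to track the actual abundance ratio, within ordinary blotting error. If the cells contain half as much mutant, she should read about 0.5, and if the levels are equal, about 1. The plan is suitable as it stands for comparing total protein at 48 hours.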